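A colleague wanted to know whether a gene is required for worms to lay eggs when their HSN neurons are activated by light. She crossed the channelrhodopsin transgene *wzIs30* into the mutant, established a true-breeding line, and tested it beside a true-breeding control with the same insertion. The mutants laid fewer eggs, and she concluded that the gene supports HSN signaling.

That conclusion is premature. Two copies of *wzIs30* disrupt HSN development in some animals, which should also lower counts. Her control cancels this only if both backgrounds are equally susceptible, and the mutant may be more so. The effect's size is unmeasured. She should mate transgene-homozygous males to otherwise identical hermaphrodites lacking the transgene, separately for mutant and control, and assay the YFP-positive daughters, which carry one copy. She should also inspect HSN morphology by YFP in every genotype. If mutant neurons remain abnormal, she cannot blame signaling alone.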